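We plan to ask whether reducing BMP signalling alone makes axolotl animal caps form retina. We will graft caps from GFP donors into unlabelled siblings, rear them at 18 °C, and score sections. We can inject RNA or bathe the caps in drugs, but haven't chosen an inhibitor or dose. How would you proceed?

Mistaking host retina for graft is the usual fear, but GFP settles that.

Your conclusion will rest on an inhibitor, and whatever it does to neighbouring processes gets attributed to its target. In DNA replication research, mirin is used to stop degradation of reversed forks, but possibly also encourages their formation, overstating degradation. Your neighbouring process is Activin/Nodal–Smad2 signalling, whose loss could make BMP inhibition look sufficient.

In Xenopus caps, truncated type II BMP receptor can suppress Smad2 during partial BMP blockade, probably through shared components, and dual blockade promotes retina. Findings vary between labs, and for axolotl this is only a suspicion. Titrate your candidate against phospho-Smad1/5/8 and phospho-Smad2, rejecting doses that lower the latter. If none works, switch reagents. Then compare control, BMP inhibitor, the Activin/Nodal inhibitor SB431542, and both. Allow for either direction, since sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.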